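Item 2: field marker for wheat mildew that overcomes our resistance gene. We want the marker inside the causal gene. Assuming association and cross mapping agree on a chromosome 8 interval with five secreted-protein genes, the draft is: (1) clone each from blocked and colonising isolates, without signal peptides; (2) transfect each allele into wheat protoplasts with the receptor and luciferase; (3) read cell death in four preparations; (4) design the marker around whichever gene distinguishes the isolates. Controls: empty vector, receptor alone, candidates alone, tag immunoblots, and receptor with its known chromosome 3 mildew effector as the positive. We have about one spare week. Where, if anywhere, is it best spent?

A drop in luciferase shows that protoplasts have died or stopped expressing the reporter. With the listed controls, a drop requiring both candidate and receptor would indicate recognition. Candidates alone cover toxicity, receptor alone covers autoactivity, and immunoblots cover missing protein, so none of those needs the spare week.

The mapping says something broader, namely that variation on chromosome 8 determines whether an isolate colonises. For the draft to find the responsible gene, that gene must work by being recognised in blocked isolates and escaping recognition in colonising ones. Has anything shown that?

The positive control gives reason to doubt it. This receptor already recognises an effector encoded on chromosome 3. If colonisation came simply from losing or altering that effector, the trait should map there. Chromosome 8 might encode a second recognised effector, which the draft could find. But it might instead encode a suppressor that lets the fungus keep the chromosome 3 effector without triggering resistance.

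What would a suppressor look like in the planned wells? Neither allele need cause death with the receptor, and there would be no response to inhibit, because the known effector never shares a well with a candidate. All five genes could look inert while every control worked. More preparations would not help, and finer mapping is unlikely to fit into a week.

The missing comparison uses constructs already planned. Spend the week transfecting each of the ten alleles together with the receptor and the chromosome 3 effector, against the same pair with empty vector at equal total DNA. Use an effector dose giving clear but submaximal death, so that partial rescue is visible.

If a colonising allele restores luminescence more than its blocked counterpart, design the marker on the difference between them. If the original assay instead shows recognition specific to a blocked allele, use that gene. If neither assay separates the alleles, hold off calling any marker causal, since forced expression can conceal a difference in how strongly the isolates express the gene.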